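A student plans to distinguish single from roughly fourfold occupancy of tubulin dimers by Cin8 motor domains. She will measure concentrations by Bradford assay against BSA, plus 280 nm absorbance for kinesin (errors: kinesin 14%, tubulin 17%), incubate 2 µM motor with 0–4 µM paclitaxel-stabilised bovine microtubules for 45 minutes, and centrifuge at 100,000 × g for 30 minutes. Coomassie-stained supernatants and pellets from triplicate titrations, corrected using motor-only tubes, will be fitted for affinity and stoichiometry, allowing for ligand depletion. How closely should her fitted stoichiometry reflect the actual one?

The fitted stoichiometry is essentially the motor concentration divided by the tubulin concentration needed to bind it. With tight binding, 2 µM motor is depleted near 0.5 µM tubulin at fourfold occupancy and near 2 µM at single occupancy. The titration spans both, provided several points lie below 1 µM.

The first uncertainty enters with the stocks. Bradford response varies between proteins, and calibration errors pass directly into the ratio. The stated errors combine to about 22% if independent, or roughly 30 to 40% if they act in opposite directions. Confusing one with four would require a fourfold error.

During incubation, tubulin can remain polymerised or dissociate and be left in the supernatant. Any loss lowers the apparent occupancy, especially at the dilute end. However, about three quarters would have to be lost to make four look like one, which is unlikely with paclitaxel maintained in the buffer. The tubulin bands in the two fractions would also expose such a loss.

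The motor can bind, remain free, stick to the tube or aggregate. Inactive soluble motor appears as a plateau below complete binding, while independently sedimenting aggregates are covered by the motor-only correction. Centrifugation should collect the microtubules with their bound motor, and a few percent of supernatant trapped in the pellet adds little. Incomplete resuspension or wall losses would show as supernatant plus pellet falling short of the input. On the gel, the motor's staining response cancels when it is expressed as a fraction pelleted, provided its band is resolved from tubulin.

Her fitted value should therefore lie within roughly 20 to 30% of the actual stoichiometry, giving about 0.7 to 1.3 for single occupancy or 3 to 5 for fourfold occupancy. That comfortably separates the alternatives, although it would not reliably distinguish three motors from four.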